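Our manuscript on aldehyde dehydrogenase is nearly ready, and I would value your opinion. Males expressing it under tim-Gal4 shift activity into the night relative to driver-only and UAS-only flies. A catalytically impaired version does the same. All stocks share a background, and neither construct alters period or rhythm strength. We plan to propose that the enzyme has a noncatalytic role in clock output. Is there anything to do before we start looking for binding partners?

Yes, find out whether proteins unrelated to your enzyme cause the same behavior. Expression under tim-Gal4 can itself shift day/night activity while free-running rhythms remain intact, and this could explain your whole phenotype. Parental controls lack a driven protein and cannot detect it. Your mutant cannot decide the matter either, because a shared phenotype fits binding, residual catalysis or expression burden.

Add UAS-lacZ and UAS-luciferase, matched for background, copy number and ideally vector and insertion site. You will have nine genotypes: four driven lines, four UAS-only lines and the outcrossed driver. Monitor about 32 males of each simultaneously, for five days in light-dark and four or more in darkness.

Within each condition, obtain every fly's (D − N)/(D + N), where D and N are mean day and night activity. The deciding comparison is your enzyme against each unrelated protein, by ANOVA and Tukey's test. Check that the UAS-only lines do not already show those differences.

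Look for partners only if both enzyme versions consistently differ from the unrelated proteins and their parents. If lacZ and luciferase reproduce the shift, report no evidence of specificity. Until then, describe specificity as unresolved.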